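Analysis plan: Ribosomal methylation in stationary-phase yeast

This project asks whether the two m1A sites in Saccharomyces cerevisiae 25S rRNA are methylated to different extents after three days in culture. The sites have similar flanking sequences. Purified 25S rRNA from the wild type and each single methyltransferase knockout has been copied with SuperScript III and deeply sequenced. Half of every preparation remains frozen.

Primary comparison. Occupancy will be determined by nucleoside LC-MS of the frozen aliquots, using an isotope-labelled internal standard. Sequencing signals will not be used to order the sites, because m1A can be read as ordinary adenosine at rates that differ even in similar contexts. The resulting underestimate can be severalfold.

Moles of m1A per mole of rRNA will equal (m1A/A) × adenosines per molecule. Each knockout will supply the occupancy of its retained site, provided the two sum to the wild-type value. Differences within the roughly 10% assay error will be considered unresolved.

Sequencing analysis. We will compute s = a + (1 − a)m, where a is the proportion of reads over the 3′ neighbour that terminate there and m is the site's mismatch proportion. Knockouts will define background. Corrected s divided by occupancy will give each site's detection probability.

Limits. Support for site-dependent detection is sparse, and these probabilities will test it in our material. Each will apply only to its own site and protocol. Oligonucleotide calibration slopes will not be substituted, as they may not carry over to native rRNA.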